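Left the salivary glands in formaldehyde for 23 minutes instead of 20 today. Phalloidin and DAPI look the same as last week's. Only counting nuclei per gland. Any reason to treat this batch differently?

No, treat it like any other batch. Three extra minutes is well within the normal range for formaldehyde fixation of salivary glands, and it won't change the number of nuclei or your ability to count them with DAPI. The matching staining backs that up. Jot the actual time in your notebook and pool the counts as usual.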